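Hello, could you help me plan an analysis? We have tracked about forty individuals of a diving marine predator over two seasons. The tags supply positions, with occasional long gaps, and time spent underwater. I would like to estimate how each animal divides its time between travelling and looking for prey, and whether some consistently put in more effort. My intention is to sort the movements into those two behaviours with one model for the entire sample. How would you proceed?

I would keep the single model for everyone, but test whether one kind of search is enough before comparing individuals. Predators often move tightly within a patch and more loosely in its surroundings. Given only two categories, a hidden Markov model assigns some of the loose searching to travel. Wide searchers lose the most, so equal effort can look very unequal. Separate fits would still allow one search scale each and make the states harder to compare.

**Prepare the data.** Put the tracks on a regular time step, and fix non-diving and unreliable intervals as two known states. For seals, reasonable rules are diving for less than half the possible maximum and gaps above six hours. Adapt these to your species.

**Fit both candidates.** Run pooled models with two and three movement states, specifying gamma step lengths and wrapped Cauchy turning angles with mean zero. Start each from about 25 plausible random parameter sets. In the larger model, rising step length and straightness identify focused search, broad search and transit.

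**Choose by looking at the tracks.** Clean convergence and widely spaced means do not vindicate two states, and BIC leans towards more. Look for strongly overlapping step distributions, then map both decodings and find any slow, sinuous sections called transit. The third state earns its place if it takes these over and leaves transit fast and directed. If it has no coherent pattern, use two.

**Examine the switching.** Transition probabilities should show animals passing through broad search on their way into and out of focused search.

**Answer your question under both models.** List focused, broad and total search for each individual, and check whether the same animals still stand out.

Movement alone is thin evidence of feeding. Broad search may include unhurried travel or be one part of a continuum, and rest can imitate search. Describe both search states as putative foraging until you can check them against cameras or accelerometers.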